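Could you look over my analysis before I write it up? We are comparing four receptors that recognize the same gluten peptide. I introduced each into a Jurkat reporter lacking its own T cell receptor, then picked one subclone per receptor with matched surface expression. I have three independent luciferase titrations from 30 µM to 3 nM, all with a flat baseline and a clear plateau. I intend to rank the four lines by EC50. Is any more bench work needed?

Your plan is sound as it stands. I would ask for picomolar doses and a comparison of the last positive dilutions if these were polyclonal lines, where rare high-avidity clones can respond far below a midpoint set by everything else. Each of your lines is a subclone with one receptor, so that cause is absent. Fit a four-parameter logistic curve to each run, confirm that it follows the points, and compare log EC50s across the three experiments. Report geometric means with confidence intervals, ranking the lowest as most sensitive.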